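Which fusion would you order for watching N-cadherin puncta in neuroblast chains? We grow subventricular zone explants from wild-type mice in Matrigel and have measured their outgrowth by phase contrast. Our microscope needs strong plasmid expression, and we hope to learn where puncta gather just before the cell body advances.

Order N-cadherin with EC2–EC4 deleted and mCherry replacing its tail. Retain everything else, including the charged residues just inside the membrane. It should track endogenous cadherin through lateral pairing.

At high expression, the complete protein can stop neurons, and removing adhesion alone leaves a likely dominant negative, probably because its tail captures catenins. Both deletions therefore matter.

Evidence is limited to one fish neuron type. Check that your brightest neuroblasts travel in chains like unlabeled ones, and that the fusion colocalizes and co-immunoprecipitates with differently tagged full-length N-cadherin.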